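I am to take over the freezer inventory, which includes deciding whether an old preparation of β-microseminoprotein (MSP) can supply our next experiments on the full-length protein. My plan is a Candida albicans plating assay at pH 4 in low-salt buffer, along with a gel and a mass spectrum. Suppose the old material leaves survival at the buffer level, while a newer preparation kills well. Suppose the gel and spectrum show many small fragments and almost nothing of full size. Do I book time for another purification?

I should book the purification and retire the old preparation. With almost no full-length protein left, it cannot supply these experiments, and I can take its failure against buffer at face value.

I would be slower to throw it away if the protein were whole. Intact MSP can leave C. albicans unharmed in an acidic assay and still kill when EDTA is present. Leaving calcium out of my buffer would not assure me that the sample was free of metals. For an intact but inactive preparation, I would therefore add a tube containing 25 µM each of MSP and EDTA, and another containing just the EDTA.

Here, though, two separate measurements would agree that the protein is extensively cleaved, and EDTA cannot rejoin a broken chain. The newer preparation would already have shown me that the cells and assay are fine. No outcome from those extra tubes could change my choice.

I will file the gel and spectrum with the inventory, mark the lot as degraded, and replace it.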